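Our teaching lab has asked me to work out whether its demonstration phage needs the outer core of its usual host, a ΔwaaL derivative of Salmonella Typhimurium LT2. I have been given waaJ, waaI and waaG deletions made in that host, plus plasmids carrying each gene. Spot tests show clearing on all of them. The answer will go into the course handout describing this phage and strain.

My first thought is whether shortening the core changes what else the phage can reach. With a smooth parent it can, because O-antigen disappears too and may leave a protein receptor open. Sensitive truncations can then conceal a real sugar requirement, and I would want a waaB deletion that keeps the coat.

But this parent is ΔwaaL. It cannot attach O-antigen to its core, so it is already rough, and the handout concerns this very strain. Parent and mutants are equally free of O-antigen. The ordinary truncation comparison answers the question, and I have no reason to build a smooth branch mutant.

Here is what I'll do.

1. I'll plate serial dilutions of one stock on the parent and each deletion, in replicate. I want individual plaques, since a concentrated spot can clear without productive infection.
2. I'll divide each mutant's titre by the ΔwaaL parent's titre to get its efficiency of plating.
3. I'll mix each strain with 0.01 phage per cell, alongside a tube without cells. Twenty minutes is my starting point, subject to a time course on the parent.
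4. I'll spin down the cells, titre the free phage and calculate the bound fraction as 1 − (supernatant titre / cell-free control titre).
5. Wherever there is a defect, I'll introduce the matching plasmid and check that it is corrected.

Normal plating and binding throughout will mean that the outer core is dispensable on this host, making proteins or the remaining inner core the next candidates. Normal plating with weak binding will suggest that the sugars help attachment without being essential. Loss of both, rescued by the plasmid, will show a need for the missing part of the core. I'll write up whichever applies and name the host strain in the handout.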